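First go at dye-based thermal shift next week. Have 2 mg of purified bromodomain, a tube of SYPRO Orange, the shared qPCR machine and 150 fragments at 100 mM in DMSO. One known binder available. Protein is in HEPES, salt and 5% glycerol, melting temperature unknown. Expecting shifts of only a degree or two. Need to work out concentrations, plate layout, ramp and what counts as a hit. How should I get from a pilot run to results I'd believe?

Establish your noise first, since 1 °C shifts need a replicate SD around 0.2 °C.

1. Pilot 2, 4 and 8 µM protein against 2.5x, 5x and 10x dye in 20 µL, ramping from 25 to 95 °C at 1 °C/min. Choose the least protein giving a clean transition.
2. Check DMSO tolerance and the known binder's shift.
3. Screen in duplicate at 1 mM (1% DMSO), scattering eight DMSO and four binder wells across each plate. Seal and spin. Expect to use about 0.5 mg.
4. Call hits when both shifts exceed 1 °C and three control SDs, rejecting distorted curves.
5. Retest at 0.25 to 2 mM with matched DMSO and protein-free blanks, then confirm by NMR or SPR.

DMSO binds bromodomain pockets, so use 0.5% (0.5 mM fragment) if it blunts your control's shift.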